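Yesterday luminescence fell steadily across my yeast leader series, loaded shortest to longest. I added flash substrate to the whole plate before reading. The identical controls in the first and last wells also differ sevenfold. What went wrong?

The flash signal almost certainly decayed while the reader worked across the plate. All the reactions started together, so later wells were read further into their decay, which explains the sevenfold gap if the last control was the dim one. Because you loaded by length, read time and leader length are confounded, and two controls can't support a reliable correction.

For the repeat:

1. Inject and read one well at a time, starting with a 2 second delay and 10 second integration. Without an injector, add substrate by hand to each well just before reading it, or use a glow reagent and wait about 10 minutes.

2. Randomize the layout, with three independent transformants per leader and the same control lysate in every row.

3. Bring reagent and samples to room temperature, and prime the injector so the first wells get a full dose.

4. Run a row of identical controls first. They should agree within about 10 to 15 percent. If they still drift, check dispensing and temperature.

To confirm the cause, reread one freshly started control well for as long as yesterday's plate took, and look for a similar fall. Any leftover frozen lysate will do for the repeat. A length trend that survives randomization is worth following up with reporter mRNA measurements.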